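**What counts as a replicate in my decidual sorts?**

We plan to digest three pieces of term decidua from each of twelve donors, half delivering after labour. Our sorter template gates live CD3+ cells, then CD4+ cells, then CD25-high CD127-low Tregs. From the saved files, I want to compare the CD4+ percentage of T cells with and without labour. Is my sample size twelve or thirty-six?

**Best answer**

Your template contains a cutoff designed for typical cells from somewhere else, and such cutoffs tend to drop unusual members of a population. Some decidual Tregs express CD127, so a blood gate can miss them. Labs differ on this, and anyone studying the Tregs themselves should check a CD25-high CD26-low gate against FOXP3 and Helios, taking conventional cells broadly as CD25-low/intermediate.

To bias a number, though, the cutoff has to help determine it. Yours comes from the parent gates. A CD127-positive Treg has already been counted as a CD4+ T cell, whichever side of the last boundary it lands on.

Keep the template. Average the three pieces from each donor, and compare six donors with six, for a total sample size of twelve.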